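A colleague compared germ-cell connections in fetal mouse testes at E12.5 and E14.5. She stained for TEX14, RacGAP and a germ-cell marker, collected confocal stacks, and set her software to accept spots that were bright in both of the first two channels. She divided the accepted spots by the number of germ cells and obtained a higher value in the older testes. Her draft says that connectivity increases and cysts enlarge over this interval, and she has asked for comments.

A germ-cell bridge can exist before it carries detectable TEX14. In fetal mouse ovaries, only around half of RacGAP-positive bridges have it at E12.5, compared with around nine-tenths at E14.5. Because TEX14-positive bridges are a subset of RacGAP-positive ones, demanding both signals amounts to counting TEX14 alone. In an ovary, that rule could nearly double the apparent connectivity with no real change. The evidence is limited and does not establish the same schedule in testes, but her images allow a direct check.

The essential revision is to remove TEX14 from the definition of a bridge. She should proceed as follows.

1. Confirm that the z-spacing is no more than 0.5 µm, since the structures are about 1 µm wide.
2. Verify that almost all TEX14 bridges carry RacGAP. If they do not, troubleshoot the stain first.
3. Hide TEX14 and count every RacGAP ring, or bar when seen edge-on, that joins two germ cells. This total is B. Inspect each through the stack, ideally with a membrane stain, because ordinary midbodies and remnants also contain RacGAP.
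4. Reveal TEX14 and classify each bridge as unlabeled, partly labeled or completely labeled. The latter two classes make up T, since early labeling can be patchy.
5. Count germ cells, N, in the same volume.
6. For each testis, report B/N for abundance, 2B/N for connections per cell and T/B for maturity, then compare ages across animals.

Her original measure equals (B/N) × (T/B), so this analysis will show which factor changed. A rise in B/N would support her claim, while a rise confined to T/B would indicate maturation. She should acknowledge that staining cannot show whether every RacGAP-only ring is open or will last.

The statement about cyst size should come out in either case. Cysts fragment as well as grow, and measuring them requires sparse lineage labeling.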